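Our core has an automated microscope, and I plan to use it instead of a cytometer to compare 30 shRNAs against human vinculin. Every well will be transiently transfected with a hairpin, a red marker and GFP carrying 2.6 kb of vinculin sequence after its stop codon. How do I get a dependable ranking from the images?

Long sequences behind GFP can make knockdown appear weaker, particularly at sites far from the junction. That bias arises in the reporter, so imaging inherits it.

Replace your construct with several, each holding about 400–650 bp of vinculin directly after the stop codon. Image each hairpin with the construct containing its site, and rank by the fall in green-to-red ratio relative to that construct's empty-vector wells. These lengths are a working guide with limited support, so verify your leading hairpins on the cells' own vinculin transcript.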